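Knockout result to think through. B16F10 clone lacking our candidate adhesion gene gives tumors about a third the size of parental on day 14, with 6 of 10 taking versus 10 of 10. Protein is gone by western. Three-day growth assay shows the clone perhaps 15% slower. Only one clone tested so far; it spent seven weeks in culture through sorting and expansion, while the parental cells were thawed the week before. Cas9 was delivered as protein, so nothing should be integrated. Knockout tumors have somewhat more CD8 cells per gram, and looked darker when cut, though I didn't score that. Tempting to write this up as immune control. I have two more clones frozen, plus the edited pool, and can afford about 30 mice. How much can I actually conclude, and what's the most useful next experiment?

I can conclude that this clone grows poorly in mice, but not yet that the gene or immunity is responsible. Clonal variation and seven extra weeks in culture are my leading explanations. B16F10 that gets crowded during expansion tends to turn dark and dendritic and form tumors poorly despite high viability, which could fit the darker tumors. A 15% lower growth rate, compounded over two weeks, could itself explain much of the gap. Smaller tumors often have more CD8 cells per gram anyway.

The most useful next experiment is to see whether the phenotype follows the knockout:

1. I'll confirm protein loss in both other clones and the pool, test for mycoplasma, and compare growth and pellet color. Pellets should be gray to white, so I'll replace a blackened culture with a fresh thaw. If it stays dark when kept sparse, I'll still test it, since the clone or the knockout itself may alter pigment.
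2. I'll prepare mock-edited parental cells, matching culture time as closely as practical, keeping everything below 80% confluence at every passage and harvesting at 50 to 70%.
3. I'll inject control, pool and both new clones into seven mice each at the original dose, measuring blind and analyzing take separately from size.

If the pool and both clones grow poorly, the gene is probably involved, and re-expression is the confirmation. If they grow normally, the first clone or its culture was an outlier. If only the clones are impaired, I'll suspect cloning effects, but check whether unedited cells overtook the pool tumors.

I'll save tissue for CD8 staining now. Claiming immune control must wait until CD8 depletion or Rag1 knockout hosts narrow the gap against controls.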